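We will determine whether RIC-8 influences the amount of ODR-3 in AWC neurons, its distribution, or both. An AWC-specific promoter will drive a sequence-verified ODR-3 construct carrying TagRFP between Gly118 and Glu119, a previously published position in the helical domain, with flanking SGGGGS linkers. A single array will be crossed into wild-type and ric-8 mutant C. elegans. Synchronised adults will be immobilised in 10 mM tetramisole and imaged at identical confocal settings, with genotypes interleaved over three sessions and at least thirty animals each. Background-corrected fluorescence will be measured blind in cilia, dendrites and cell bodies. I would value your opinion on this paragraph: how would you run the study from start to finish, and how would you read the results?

Run it as written: cross in the array, image interleaved synchronised adults without saturation, and compare compartment intensities and fractions blind, using animals as replicates and accounting for session.

Proportional dimming everywhere would indicate less ODR-3. Shifted fractions with an unchanged total would indicate redistribution, such as cell-body accumulation at the cilia's expense. Changes in total and fractions would indicate both.

An internal fluorophore could disturb folding, but Gα helical domains tolerate such insertions, and this published, linker-flanked site spares the lipid-modified N terminus and receptor-binding C terminus. Both genotypes also carry the same fusion, so the tag gives no reason to change the design.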